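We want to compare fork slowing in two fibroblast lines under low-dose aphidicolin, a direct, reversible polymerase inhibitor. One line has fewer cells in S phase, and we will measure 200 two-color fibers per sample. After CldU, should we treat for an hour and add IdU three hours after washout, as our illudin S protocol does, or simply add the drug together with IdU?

The smaller S-phase fraction needn't trouble you, since you are measuring individual active forks.

Labeling as soon as you treat does resemble a known trap, in which something merely late gets scored as missing. Slow hydrogen sulfide producers among cattle Campylobacter are misclassified that way when test strips are read at three days instead of five. But the trap requires an effect that is still building when you look. Illudin S has one, probably because it needs activation before forming adducts, and so it earns its three-hour wait at the cost of contiguous tracks.

Aphidicolin needs no activation and forms no adducts. It inhibits promptly, and washing it out would remove the very condition you want to measure.

Take your second option. Give CldU for 30 minutes, wash, and give IdU with aphidicolin for 30 minutes. Then compare per-fiber IdU/CldU ratios with those of each line's vehicle control.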